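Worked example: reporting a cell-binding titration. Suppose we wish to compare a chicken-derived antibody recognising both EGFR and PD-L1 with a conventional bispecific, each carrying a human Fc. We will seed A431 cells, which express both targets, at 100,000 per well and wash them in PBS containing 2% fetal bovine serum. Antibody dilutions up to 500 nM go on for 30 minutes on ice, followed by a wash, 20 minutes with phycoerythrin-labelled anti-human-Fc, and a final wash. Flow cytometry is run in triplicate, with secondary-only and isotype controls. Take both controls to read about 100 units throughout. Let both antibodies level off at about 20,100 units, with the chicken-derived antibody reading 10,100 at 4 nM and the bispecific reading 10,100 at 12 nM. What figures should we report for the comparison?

Let's subtract the background first. We get a specific plateau of 20,000 units, and each reading of 10,100 becomes 10,000, exactly halfway.

Could non-specific sticking distort that? It would need to contribute thousands of units, yet our isotype stays at the secondary-only level throughout. Stickiness peculiar to either antibody would tend to keep the signal climbing towards 500 nM, whereas both level off together, so we can set that aside.

Could the cells deplete the antibody? A431 cells carry roughly two million EGFR molecules each, giving about 3 nM sites if we stain in 100 µl. At half-saturation, that removes roughly 1 to 2 nM antibody, which would slightly understate the difference without changing the ranking. Along with avidity and the short incubation, it means our midpoints are assay values and should not be called intrinsic dissociation constants.

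We report apparent cell-binding EC50 values of 4 nM for the chicken-derived antibody and 12 nM for the bispecific, with the same background-subtracted maximum of about 20,000 units. The chicken-derived antibody thus reaches half-maximal binding to A431 cells at a threefold lower concentration under these conditions.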